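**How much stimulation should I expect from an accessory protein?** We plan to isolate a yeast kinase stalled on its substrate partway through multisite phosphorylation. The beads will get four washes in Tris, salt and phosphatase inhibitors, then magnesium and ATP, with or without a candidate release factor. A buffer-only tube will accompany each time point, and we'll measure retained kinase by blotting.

**Best answer:** Most people would worry about kinase simply leaking off the beads, but your buffer-only tubes will measure that.

Less obvious is that a reversibly assembled intermediate must come through purification unchanged. Separation methods can dislodge pieces of the very thing being isolated, and the remnant passes for its natural state. In blue-native electrophoresis, the dye used to charge protein complexes can pull the head off ATP synthase, so a finished enzyme looks incompletely assembled.

The detachable piece in your case is ADP, which a kinase holds just after transferring phosphate. If your factor works by hastening its exit, the washes may do that job beforehand. You would see brisk release with ATP alone, little stimulation, and an apparent reason to discard a real regulator. This is the probable explanation for such behaviour in washed aPKC–Par6–Lgl, an animal polarity complex. For your kinase it is only a suspicion.

Check it by restoring ADP before judging the factor. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, and give half 10 µM ADP, trying increasing loading times. Add 100 µM ATP with or without factor, omitting any further wash. Free ADP competes with ATP, so titrate their ratio and then hold it constant across loaded tubes. If washing was hiding regulation, loading should suppress ATP-only release and the factor should restore it.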